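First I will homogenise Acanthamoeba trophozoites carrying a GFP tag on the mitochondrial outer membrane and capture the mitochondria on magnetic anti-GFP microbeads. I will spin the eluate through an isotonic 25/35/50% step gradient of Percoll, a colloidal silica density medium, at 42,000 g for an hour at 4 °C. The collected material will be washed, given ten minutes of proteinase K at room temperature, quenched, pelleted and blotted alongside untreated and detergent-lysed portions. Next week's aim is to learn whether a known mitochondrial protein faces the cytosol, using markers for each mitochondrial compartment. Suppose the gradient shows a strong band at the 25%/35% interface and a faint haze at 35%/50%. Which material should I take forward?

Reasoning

Where should mitochondria settle in this gradient? Assuming an ordinary sucrose or mannitol buffer, 25%, 35% and 50% Percoll have densities of roughly 1.06, 1.075 and 1.095 g/mL. The steps will also soften at 42,000 g as the silica sediments. Either interface is plausible for mitochondria, but the input has already been selected for an outer membrane tag, so the dominant band should be mitochondrial.

Could the beads mislead me? Their iron oxide adds density to whatever they bind, so heavily coated organelles or clumps could travel further. That makes the lower haze no guarantee of better mitochondria. If the beads were dragging most of the sample down, I would expect a dominant lower band or pellet, and the strong upper band argues against that.

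Does the antibody also capture damaged organelles? It can, because a torn outer membrane still carries GFP. Proteinase K would then reach proteins in the intermembrane space and make them appear to face the cytosol. However, the planned compartment markers test exactly this in the same material. An intermembrane space marker that is present, survives the protease and disappears after detergent lysis shows that the barrier held. The lysed portion also shows whether the target can be digested at all.

Might carried-over Percoll or beads interfere with digestion? Silica can hinder pelleting, and bound beads could cover patches of the surface. Washing removes most of the Percoll, and the untreated portion provides a reference for recovery. Proteinase K is only a few nanometres across, far smaller than the beads, so it should pass between them. Any serious shielding would show up as survival of an exposed outer membrane marker. Pooling the haze would help with none of this, and would add only a little material of less certain identity.

The strong band at the 25%/35% interface is the material to take forward. I am fairly confident it holds the usable mitochondria, and I would wash, digest and blot it as planned.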